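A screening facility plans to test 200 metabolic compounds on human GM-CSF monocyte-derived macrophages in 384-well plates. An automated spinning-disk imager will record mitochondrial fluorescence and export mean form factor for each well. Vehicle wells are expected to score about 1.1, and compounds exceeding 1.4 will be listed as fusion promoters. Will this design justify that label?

Work out which objects pass the cutoff. The instrument outlines connected bright pixels and computes F = perimeter²/(4π × area). A circle gives 1, so the vehicle wells contain nearly round dots.

Stretch a dot into a round-ended rod of width 1 and length 3. Its perimeter is 4 + π and its area is 2 + π/4, giving F ≈ 1.5.

Next, let a circle touch another whose diameter is k times its own. Adding perimeters and areas gives F = (1 + k)²/(1 + k²). A bud with k = 1/4 gives about 1.5. Two equal neighbors outlined together give 2, before blurring.

All three pass, so the cutoff cannot justify the label. What distinguishes them is the size and outline that the ratio discards.

Therefore, save the images and export length and area for comparison with same-day vehicle wells. Inspect hits blind, varying the threshold to flag possible clumps. Small budded objects among smaller fragments point toward fission. List hits as reducing circularity, and advance those with longer, smooth tubules as elongation candidates.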